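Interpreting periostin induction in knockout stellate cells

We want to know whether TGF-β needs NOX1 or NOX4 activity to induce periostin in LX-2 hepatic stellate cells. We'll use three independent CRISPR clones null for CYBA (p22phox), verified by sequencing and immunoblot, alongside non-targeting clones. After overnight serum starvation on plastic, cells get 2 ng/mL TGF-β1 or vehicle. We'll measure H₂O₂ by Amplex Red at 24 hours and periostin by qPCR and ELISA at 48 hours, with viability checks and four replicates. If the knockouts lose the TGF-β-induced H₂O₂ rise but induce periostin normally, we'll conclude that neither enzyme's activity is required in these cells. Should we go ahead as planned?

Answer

A negative result like this is only as good as the inactivation behind it, so start with whether losing p22phox disables both enzymes. NOX1 needs it to form a working complex. NOX4 does without the cytosolic organiser subunits, but it still depends on p22phox for activity. A verified null therefore covers both and prevents one from compensating for the other. NOX5 and the DUOX enzymes would remain, but your conclusion makes no claim about them or about oxidants generally.

Amplex Red reports peroxide that escapes the cells, so it could miss a small local pool consumed by peroxiredoxins, and 24 hours would miss an early burst. That would worry me with an inhibitor or partial knockdown, where a little residual activity might be enough to signal. Here the enzymes lack an essential subunit throughout the experiment. The peroxide measurement is functional corroboration and doesn't have to prove that every molecule has gone.

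Periostin could also be near a ceiling, because LX-2 cells on plastic are already partly activated. However, your conclusion requires a real induction over vehicle in the controls and a matching one in the knockouts, so a baseline ceiling would be obvious. A strong response to 2 ng/mL could conceal a modest shift in TGF-β sensitivity, but that is a different question from whether the activity is required. Transcript and protein measurements also make it unlikely that saturation of one assay would create a false match.

Finally, clones can adapt during expansion, and LX-2 subclones vary. Three independent nulls against non-targeting clones make a chance bypass unconvincing. Shared adaptation can't be strictly excluded, but even then the cells would be inducing periostin without either enzyme's activity.

I would run it as planned. If the peroxide rise disappears and periostin induction holds across all three clones, you can say with good confidence that neither NOX1 nor NOX4 activity is required in these cells under these conditions.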